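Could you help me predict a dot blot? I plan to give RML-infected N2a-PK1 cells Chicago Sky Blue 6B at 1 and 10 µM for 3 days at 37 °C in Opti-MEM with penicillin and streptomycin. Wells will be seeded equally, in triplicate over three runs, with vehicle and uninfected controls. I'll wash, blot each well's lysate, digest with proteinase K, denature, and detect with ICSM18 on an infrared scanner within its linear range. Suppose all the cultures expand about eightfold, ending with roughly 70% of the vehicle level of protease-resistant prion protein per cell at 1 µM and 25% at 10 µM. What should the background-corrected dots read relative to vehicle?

The dots should read about 70% of vehicle at 1 µM and about 25% at 10 µM. With vehicle set to 1.0, that is roughly 0.70 and 0.25, and the uninfected controls should sit near zero because proteinase K removes their normal prion protein.

Each dot reflects the number of cells in the well multiplied by the protease-resistant protein per cell. Toxicity or slower growth could therefore lower the signal without any effect on prions, but that would require the treated wells to finish with fewer cells. Yours are seeded equally and all expand about eightfold, or three doublings, so every dot receives lysate from about the same number of cells. Cell number cancels when you divide by vehicle.

Denaturation exposes the ICSM18 epitope in the material that survives digestion, and scanning within the linear range preserves the proportions. Allowing for ordinary scatter between wells and runs, you should see a dose-dependent reduction of about 30% and 75%, reflecting less protease-resistant prion protein per cell.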